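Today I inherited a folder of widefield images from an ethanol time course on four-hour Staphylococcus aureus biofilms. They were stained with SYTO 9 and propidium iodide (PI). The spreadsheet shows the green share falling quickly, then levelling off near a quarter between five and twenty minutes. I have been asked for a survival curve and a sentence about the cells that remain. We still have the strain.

A quick write-up would call that plateau a tolerant subpopulation, when it could include empty cells. SYTO 9 sticks at the cell boundary too, and PI does not remove it. With its nucleic acids apparently gone, a damaged cell would show only a green ring, and these images would smear that into a dot.

I'll label the curve "upper limit on survival among imaged cells" and treat red as minimum damage. Not every lab finds the same pattern, so I need to look for myself.

The plateau's green cells are my priority. I'll repeat the exposures with untreated and killed controls and book the structured illumination microscope. From separate channels, I'll tally filled green cells without PI (I), red interiors (R) and hollow PI-negative rings (H), then plot I/(I+R+H) for each time.

I'll also image after DAPI, PI and finally SYTO 9, expecting empty cells to show up last. Frequent red coats on green cells would invalidate my limits, so I'll note those. Any sentence about survivors waits for colony counts.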